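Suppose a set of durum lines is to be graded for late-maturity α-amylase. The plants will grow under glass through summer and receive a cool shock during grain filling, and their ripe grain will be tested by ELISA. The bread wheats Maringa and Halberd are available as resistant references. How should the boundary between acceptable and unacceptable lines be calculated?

Think of each shocked reading as a sum:

shocked reading = unshocked baseline + induced enzyme.

A boundary set at the reference mean plus a margin is therefore:

boundary = reference baseline + enzyme induced in the references + margin.

The middle term is normally assumed to be zero. Yet a summer shock can induce Maringa and Halberd, and whatever they gain is added to the boundary, so susceptible entries could pass. This is known for bread wheat under glass at one site. Findings vary among labs, and durum's own response cannot be inferred from it.

Subtraction estimates the term locally. Grow about four pots each of both references, Hartog, Janz and a susceptible semi-dwarf. Shock half their tillers in each run, and calculate shocked minus unshocked.

High unshocked references call for investigating sprouting, stress or assay background first. If the references and susceptible control all stay low, repeat the run. With the susceptible control high, keep references whose difference is near zero. Otherwise, try shocked Hartog and Janz in the formula, provided their own differences are near zero.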